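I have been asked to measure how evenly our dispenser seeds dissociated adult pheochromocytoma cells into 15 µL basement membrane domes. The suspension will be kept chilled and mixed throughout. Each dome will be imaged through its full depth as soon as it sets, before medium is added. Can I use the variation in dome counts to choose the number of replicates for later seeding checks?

Cells settling in the reservoir would be the common worry, but mixing takes care of that. Counting one region does give me pause, since totals fall short whenever the target collects somewhere unexamined. In longer cultures of this tumour, organoids can emerge outside the dome from about day 14, while a dense cluster later forms inside, so the whole well must be imaged and harvested.

That requires time for cells to migrate, however. Mine will have just been set in gel, with no liquid added or removed, so the dome contains what was dispensed. I will count the domes as planned, calculate their standard deviation, and choose the replication from that.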